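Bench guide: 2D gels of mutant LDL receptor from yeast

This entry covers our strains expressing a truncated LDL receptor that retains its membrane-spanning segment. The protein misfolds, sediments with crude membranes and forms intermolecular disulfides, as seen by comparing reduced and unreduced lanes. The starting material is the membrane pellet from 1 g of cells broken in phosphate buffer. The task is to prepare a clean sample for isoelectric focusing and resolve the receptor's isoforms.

1. Rinse only in detergent-free buffer, if at all. Triton X-100 can enlarge these aggregates so that they stay undissolved and are lost during clarification.
2. Add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT directly. Mix for an hour at room temperature to unfold and reduce the receptor.
3. Clarify at 16,000 × g for 45 minutes at 20°C.
4. Before focusing, blot equal proportions of supernatant and pellet boiled in SDS/DTT. Supporting evidence is sparse, so confirm that most receptor dissolved.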